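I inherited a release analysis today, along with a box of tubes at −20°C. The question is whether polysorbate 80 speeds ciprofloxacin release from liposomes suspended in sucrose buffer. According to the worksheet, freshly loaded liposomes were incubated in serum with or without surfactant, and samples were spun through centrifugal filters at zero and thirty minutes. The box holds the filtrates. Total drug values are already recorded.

Does that freezer matter? It would if vesicles had gone into it. Polysorbate 80 can clump them despite sucrose, and even compatible surfactants mostly add a burst while the crystallized remainder releases about half as fast. But these are filtrates, separated before storage, so release was already over.

I'll proceed normally: thaw, mix until fully dissolved, assay, and express each result as a percentage of total drug, R. Then I'll compare 100 × (R30 − R0)/(100 − R0) between groups. A reproducibly higher value with polysorbate 80 means faster release.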